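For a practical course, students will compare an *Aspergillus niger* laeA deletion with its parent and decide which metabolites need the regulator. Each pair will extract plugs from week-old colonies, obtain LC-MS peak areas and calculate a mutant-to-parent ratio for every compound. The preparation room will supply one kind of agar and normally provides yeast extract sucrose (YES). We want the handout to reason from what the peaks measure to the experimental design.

Order Czapek yeast autolysate (CYA) agar. To see why, treat the parent's peak as L + B, where L is production requiring LaeA and B is production that the medium permits without it. The mutant retains only B, giving a ratio of B/(L + B). A loss is therefore clear only when the parent's peak is measurable and B is comparatively small. For asperrubrol, atromentin and JBIR86, CYA meets both conditions. YES yields more compounds overall but makes B substantial for these three, concealing their dependence. This rests on one lineage, so try your strains on both agars before class.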